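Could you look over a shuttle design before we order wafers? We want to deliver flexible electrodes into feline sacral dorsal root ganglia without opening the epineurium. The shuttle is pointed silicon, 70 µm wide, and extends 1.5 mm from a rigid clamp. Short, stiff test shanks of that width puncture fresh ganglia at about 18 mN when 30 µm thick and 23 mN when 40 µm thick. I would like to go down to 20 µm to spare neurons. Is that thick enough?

No, I would aim for about 34 µm. The usual buckling calculation treats the tip as pinned by the tissue (effective length factor K = 0.7) and credits your design with a reassuring 70 mN. But even a sharp point can skate over a ganglion, and if it catches, the ganglion can roll. The shuttle then approaches the fixed-free condition (K = 2), where it carries under 9 mN. An ordinary safety margin cannot cover that eightfold loss.

1. Adopt K = 2 as your baseline, before any margin. Require π²EI/(2L)² to exceed the puncture force F, where E is 169 GPa, L is the unsupported length, and I = wt³/12 for width w and thickness t.

2. Start with F = 18 mN. You were right to measure with stiff shanks, since weak ones record only easy punctures.

3. Solve t = [12F(2L)²/(π²Ew)]^(1/3). This gives about 26 µm, twice the pinned answer.

4. Update F for that thickness and repeat. Extrapolating your readings linearly, the calculation settles near 24 µm and 15 mN.

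5. Add a separate margin for force scatter and fabrication tolerance. At 34 µm, the shuttle carries about 42 mN against an expected 20 mN.

6. If that section is too damaging, shorten the shuttle, choose a stiffer material, or add a rib to make a T-section. Keep K = 2 throughout.

7. Record force and video over repeated insertions into fresh ganglia at your surgical angle, since a flat, secured phantom may hide slipping. Puncture gives an abrupt force drop, while buckling gives bowing without one. Compare any failure loads with the predictions for K = 0.7, 1 and 2.

Do not skip that check. The evidence is limited to excised tissue, the mechanism is partly inferred, and performance right at the fixed-free limit is untested.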